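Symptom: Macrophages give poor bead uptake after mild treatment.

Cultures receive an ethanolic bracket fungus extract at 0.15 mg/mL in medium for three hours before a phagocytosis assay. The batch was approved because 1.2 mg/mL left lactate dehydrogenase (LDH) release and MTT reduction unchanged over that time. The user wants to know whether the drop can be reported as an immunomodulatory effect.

Test LDH at 0.15 mg/mL itself, within a twofold series spanning about 0.019 to 1.2 mg/mL at matched ethanol. Leakage can peak at intermediate doses despite normal MTT, possibly because damaging constituents precipitate higher up. This is not established for fungal extracts, so let the curve decide.

Calculate 100 × (treated − vehicle) / (full lysis − vehicle). Reject the lowest dose exceeding 10% and everything above it. Check for precipitation by comparing cell-free absorbance before and after a brief, slow spin. Interpret bead uptake only at doses that remain.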